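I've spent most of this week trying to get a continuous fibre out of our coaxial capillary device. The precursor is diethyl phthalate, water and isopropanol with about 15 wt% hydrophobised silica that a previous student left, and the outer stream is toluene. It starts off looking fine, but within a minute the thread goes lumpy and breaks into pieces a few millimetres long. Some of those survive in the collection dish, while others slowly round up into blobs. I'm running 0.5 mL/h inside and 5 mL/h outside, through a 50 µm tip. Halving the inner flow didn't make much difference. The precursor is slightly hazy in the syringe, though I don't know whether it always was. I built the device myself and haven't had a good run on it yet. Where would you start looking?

I'd start with the inherited silica, because pieces that round up haven't been jammed by particles. Test these in order:

1. The silica may be aggregated or wetting poorly. Mix the liquids without it. If they're clear, sonicate and briefly spin the real precursor. A bluish haze is normal, but sediment calls for fresh particles.
2. The precursor may be demixing. If the blank is cloudy, add isopropanol until clear, plus 1 to 2% extra, and keep it capped.
3. The jet may break before it sets. Check the tip is clean and centred, then try 1 to 2 mL/h inside, since slowing down favours dripping.

Before rerunning, extrude some precursor by hand into toluene. If it holds its shape, work on the device. If it rounds up, try 25 wt% fresh silica. If you graft that with acid and use no surfactant, bring it to pH 7 to 8 in water before transferring to isopropanol, since leftover acidity can coarsen the pores.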